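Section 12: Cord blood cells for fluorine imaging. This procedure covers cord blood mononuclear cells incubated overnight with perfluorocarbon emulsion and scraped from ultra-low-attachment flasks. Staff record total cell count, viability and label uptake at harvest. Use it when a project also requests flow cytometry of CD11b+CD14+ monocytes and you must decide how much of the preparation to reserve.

1. Measure monocytes in an identically cultured unlabeled aliquot, because culture itself changes composition.
2. Provisionally expect 5–12% of that frequency, because labeling PBMC can reduce it this far despite low-attachment flasks and scraping.
3. Reserve enough cells, after processing losses, for live events equal to target / (baseline fraction × 0.05). Ordinary fourfold margins can fail.
4. Compare absolute monocyte yields between conditions, because good viability can conceal poor recovery.
5. Pilot several donations and adjust the factor, because it comes from sparse PBMC evidence and is unconfirmed for cord blood.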